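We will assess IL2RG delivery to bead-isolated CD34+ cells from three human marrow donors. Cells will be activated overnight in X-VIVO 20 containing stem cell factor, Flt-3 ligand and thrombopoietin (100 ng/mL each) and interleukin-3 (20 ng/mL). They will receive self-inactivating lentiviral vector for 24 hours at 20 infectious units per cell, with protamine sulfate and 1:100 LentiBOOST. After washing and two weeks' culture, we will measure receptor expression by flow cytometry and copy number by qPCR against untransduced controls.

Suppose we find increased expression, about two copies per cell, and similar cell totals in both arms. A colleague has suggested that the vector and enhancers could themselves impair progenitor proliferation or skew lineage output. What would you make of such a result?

The two delivery measurements support each other. After two weeks of growth, unintegrated vector DNA and carried-over plasmid should be largely diluted out, so about two copies per cell mainly reflects integration. That is a population average, and some cells will carry none. Increased receptor staining over donor-matched untransduced cells indicates expression above the endogenous level.

Could the vector or enhancers have harmed the progenitors enough to alter that reading? Exposure lasts only 24 hours, uses a conventional vector dose and enhancers in supportive cytokines, and ends with a wash. Substantial killing or sustained slowing should also appear in the cell totals. As a rough illustration, losing just one doubling over the fortnight would halve the yield. Similar totals argue against an effect of that size, and retaining two copies per cell argues against untransduced cells having replaced damaged, transduced ones.

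Totals do not reveal lineage composition, so a claim about differentiation would need colony or differentiation assays. However, nothing here suggests skewing, and a shift in lineages could not create vector copies. To explain the staining, it would have to enrich cells naturally high in the receptor while the integrated transgene stayed largely silent, which is a much less likely combination.

I would read this as successful IL2RG delivery and expression in marrow CD34+ cells, at about two copies per cell, with no evident cost to overall expansion over two weeks.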